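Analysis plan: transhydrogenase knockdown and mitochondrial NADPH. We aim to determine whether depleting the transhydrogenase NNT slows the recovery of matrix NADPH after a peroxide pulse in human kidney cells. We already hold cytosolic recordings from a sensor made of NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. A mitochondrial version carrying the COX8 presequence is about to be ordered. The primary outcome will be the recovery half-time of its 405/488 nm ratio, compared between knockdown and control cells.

A quick comparison could report cytosolic recovery as matrix recovery, because the 45-residue linker can block mitochondrial accumulation despite the presequence. We will therefore build the main sensor with a 30-residue linker, which permits targeting and preserves the NADPH response, and order the original length alongside it with the same presequence. Stronger presequences and new linker compositions remain untested extras. Since the evidence on length is only qualitative, we will calculate half-times only for a variant that overlaps a mitochondrial marker and responds to NADPH as a purified dimer.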